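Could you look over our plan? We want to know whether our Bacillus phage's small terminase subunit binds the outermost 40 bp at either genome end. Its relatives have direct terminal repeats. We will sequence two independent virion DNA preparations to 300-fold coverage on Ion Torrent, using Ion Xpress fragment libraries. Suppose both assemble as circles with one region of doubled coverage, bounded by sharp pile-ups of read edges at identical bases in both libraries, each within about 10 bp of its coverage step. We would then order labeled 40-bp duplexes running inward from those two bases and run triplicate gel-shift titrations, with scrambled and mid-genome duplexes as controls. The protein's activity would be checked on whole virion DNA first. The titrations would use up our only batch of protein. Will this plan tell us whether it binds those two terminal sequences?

A circular assembly with one doubled region is what a linear genome with direct terminal repeats should give, and it fits the relatives. At 300-fold coverage in two preparations, random sampling will not explain those sharp boundaries. Your binding controls are sensible too, since they cover inactive protein and general stickiness toward DNA.

The duplexes, however, depend on something more exact. Is the first base in those reads the last base on the virion DNA? Before it is sequenced, a natural end passes through the Ion Xpress enzymatic fragmentation, adapter ligation, size selection and read trimming. If the enzymes nibble that end or cut just inside it, the tiny terminal piece is lost and the adapter joins an internal base. A preferred cut could then give a sharp pile-up slightly inside the true terminus.

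Your replicate doesn't exclude this, because the same chemistry acting on the same sequence can repeat the same offset. Agreement with the coverage step is also less reassuring than it looks, since both come from the same reads and would move inward together. The assembly would not even show a gap, because bases lost from one end are still supplied by the internal side of the other repeat copy.

An offset of ten or twenty bases would hardly matter for describing the genome, but it would remove a quarter to half of your intended probe, including the very tip. A failure to shift could then mean that you had omitted the binding site, while a shift would establish binding to a different sequence from the one you meant to test. Either way, the protein would be gone.

Your coordinates may well be right, but these data cannot guarantee it, so the plan does not yet settle your question. Before ordering, run Sanger reactions outward through both ends of unfragmented virion DNA, priming in unique sequence if the repeat is short enough. Design the duplexes from the run-off positions, allowing for the polymerase's extra untemplated A, and then do the titrations.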